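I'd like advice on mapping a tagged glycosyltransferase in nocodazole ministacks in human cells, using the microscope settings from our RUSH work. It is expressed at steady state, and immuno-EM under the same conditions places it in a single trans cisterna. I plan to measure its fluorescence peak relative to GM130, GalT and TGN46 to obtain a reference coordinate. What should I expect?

The usual approach is to take the peak as the protein's position, which can mislead when two unresolved pools flank it. That is a concern for moving RUSH cargo, whose apparent trans-Golgi stall can precede arrival at TGN46. Labs differ on that result, so it needs checking with a longer chase.

Your enzyme, however, occupies one narrow compartment, and its peak locates it fairly. Expect a single peak near GalT. Scale the profiles from GM130 (0) to TGN46 (1), and use the measured position as your reference.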